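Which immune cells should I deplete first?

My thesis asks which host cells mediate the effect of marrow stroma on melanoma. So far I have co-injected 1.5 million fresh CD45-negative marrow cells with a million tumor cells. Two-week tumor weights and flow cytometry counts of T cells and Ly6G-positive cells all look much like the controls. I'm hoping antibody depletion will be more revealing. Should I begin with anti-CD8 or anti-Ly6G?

Best answer: Begin by reducing your stroma to 100,000 cells, because you need suppression before you can test what abolishes it. You are at 1.5 stromal cells per tumor cell. That lies between equal numbers, where the effect can be small, and twofold excess, where it can vanish. Around one per ten is more likely to show it clearly. Depleting now could make an essential host cell look irrelevant.

Leave the melanoma at a million and run zero, 100,000, one million, and two million stromal cells, with a dozen or so mice each. Weigh at two weeks and repeat whichever dose works best. Do check this for yourself, since the dose relationship comes from one lab and others get mixed results with stroma.

If suppression appears, try anti-Ly6G first, as the effect seems to need Ly6G-positive cells and can persist without T cells. Use four arms: isotype alone, isotype plus stroma, depletion alone, and depletion plus stroma. Depletion can itself reduce tumor size, so compare the stromal effect within each antibody treatment.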